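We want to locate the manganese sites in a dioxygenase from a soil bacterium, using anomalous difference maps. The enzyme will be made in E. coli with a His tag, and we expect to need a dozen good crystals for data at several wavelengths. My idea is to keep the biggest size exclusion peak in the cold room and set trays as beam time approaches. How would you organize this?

Screen every resolved protein peak separately on purification day, concentrating even the small ones. Your maps need crystals, and the biggest peak may not supply them. Reports on another bacterial protein say that only its initially scarce dimer crystallizes, and that time at 4 °C brings more dimer but poorer crystallization.

If your dimer proves productive, trust cold-room material only after a small portion, stored for three days and freshly separated, matches new dimer in the same condition and concentration. For this beam time, grow crystals from fresh pools and freeze the crystals.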